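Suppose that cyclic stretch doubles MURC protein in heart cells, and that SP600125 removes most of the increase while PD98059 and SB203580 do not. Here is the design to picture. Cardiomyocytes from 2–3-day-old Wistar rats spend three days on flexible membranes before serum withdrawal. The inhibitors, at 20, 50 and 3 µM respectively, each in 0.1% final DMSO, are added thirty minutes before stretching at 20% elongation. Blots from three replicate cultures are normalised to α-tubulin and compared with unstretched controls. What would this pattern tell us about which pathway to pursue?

Let's draw three branches from stretch: JNK, targeted by SP600125; MEK–ERK, by PD98059; and p38, by SB203580. Only blocking the first removes most of the MURC rise.

Could we be seeing the solvent? DMSO would have to suppress most of a twofold response on its own. But all three inhibitor groups contain the same 0.1%, and two retain the response, so we can dismiss that explanation.

Next we ask how cleanly the drugs separate the branches. At 20 µM, SP600125 can inhibit kinases besides JNK, and the two negative results exclude their pathways only if those drugs worked. These are conventional working concentrations, though, and stretch is known to activate JNK in cardiomyocytes. That uncertainty limits how firmly we can name the mechanism, but gives us no better candidate.

So we pursue JNK as the likeliest route from stretch to increased MURC, with no evidence here that ERK or p38 is required. We would next check that stretch raises c-Jun phosphorylation and that SP600125 prevents it, then test whether JNK1/2 knockdown or an unrelated JNK inhibitor also removes the MURC increase.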